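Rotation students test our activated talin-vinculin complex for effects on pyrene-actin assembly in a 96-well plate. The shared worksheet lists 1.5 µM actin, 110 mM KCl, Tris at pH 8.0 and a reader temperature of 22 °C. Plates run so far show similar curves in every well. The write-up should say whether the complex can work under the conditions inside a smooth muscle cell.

Only the worksheet's salt is cell-like, and that mismatch can conceal nucleation.

1. Use 100 mM KCl, 37 °C and pH 7.0 together, because warmth and lower pH favor assembly while salt weakens binding.
2. Check temperature and pH in a warmed well, because heating lowers the pH of Tris.
3. Run another plate at 25 mM KCl, pH 7.8 and 20 °C to establish that the complex is active.
4. Divide maximum slopes by each plate's actin-only value, since background assembly differs. If neither plate shows stimulation, check the preparation and its activation.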